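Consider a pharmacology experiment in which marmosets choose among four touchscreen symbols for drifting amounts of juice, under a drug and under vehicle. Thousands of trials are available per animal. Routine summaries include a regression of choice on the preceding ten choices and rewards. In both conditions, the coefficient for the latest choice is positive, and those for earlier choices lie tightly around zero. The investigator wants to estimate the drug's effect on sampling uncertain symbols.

The repetition term in a choice model should reach as far back as the animal's tendency to repeat. When that tendency spans several trials, a one-trial bonus leaves some of it to be misread as uncertainty avoidance, and drug effects on habit can obscure those on exploration. A gradually fading choice trace is then required.

In this example, the regression places repetition at lag one alone, with good precision, under both treatments. The conventional model is therefore adequate.

Obtain each symbol's expected reward μ and standard deviation σ from a Kalman filter, and fit

P(i) ∝ exp[β(μ_i + φσ_i + ρL_i)],

where L_i equals 1 for the previously chosen symbol and 0 for the rest. Allow hierarchical drug shifts in the inverse temperature β, the exploration weight φ and the repetition weight ρ. As with any such model, confirm that parameters can be recovered from simulated sessions and that the fit reproduces observed switching rates. The group shift in φ, with its interval, can then be read as the drug's effect on directed exploration.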